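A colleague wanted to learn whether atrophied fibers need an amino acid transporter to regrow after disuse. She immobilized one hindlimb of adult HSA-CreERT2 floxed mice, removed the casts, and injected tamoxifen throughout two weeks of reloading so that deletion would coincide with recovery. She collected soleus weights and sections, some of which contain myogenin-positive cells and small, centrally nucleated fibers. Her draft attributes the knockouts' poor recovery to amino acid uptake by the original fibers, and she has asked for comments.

The attribution is premature, because tamoxifen was present while progenitors were differentiating. Such cells turn on the HSA promoter and may have lost the transporter before fusing. Defective fusion or new fiber formation could therefore explain the poor recovery. The driver is dependable as a fiber-specific tool only when satellite cells are at rest.

I recommend repeating the experiment as follows.

1. Administer five daily doses, finishing two weeks before casting, and withhold tamoxifen thereafter. That margin is precautionary, and slow transporter turnover could require more. Since deletion now precedes disuse, collect a group at cast removal to see whether atrophy itself differs.
2. Verify the knockout in undisturbed muscle. Reloaded tissue contains progenitors, recently added nuclei and inflammatory cells, so transcript there is no sign of failed induction.
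3. Allow fusion to restore some expression, and map it within fibers by in situ hybridization. Calculate the unrecombined myonuclear fraction as 1 − e × N0/N1, taking e as initial efficiency, N0 as nuclei per fiber in control muscle and N1 as the reloaded count. Do not rely on single-section BrdU, which misses many fusion events.
4. Three to seven days into reloading, look for the recombined allele in sorted myogenic cells, differentiating cells included. Any tamoxifen-dependent signal calls for a longer washout. Sample mice on the original schedule too, since the concern comes from sparse, indirect overload evidence and not every lab finds the same thing.
5. Replace weight with fiber cross-sectional area, because swelling can add mass. Mark new fibers with embryonic myosin at about one week, as staining largely vanishes by two.

If the deficit persists and progenitors remain unrecombined, her interpretation is well supported. If it disappears while fibers regain substantial expression, a role in fibers remains possible. The existing cohort should be reported as deletion in fibers and differentiating progenitors together, and a Pax7-CreERT2 cross would help disentangle the two.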